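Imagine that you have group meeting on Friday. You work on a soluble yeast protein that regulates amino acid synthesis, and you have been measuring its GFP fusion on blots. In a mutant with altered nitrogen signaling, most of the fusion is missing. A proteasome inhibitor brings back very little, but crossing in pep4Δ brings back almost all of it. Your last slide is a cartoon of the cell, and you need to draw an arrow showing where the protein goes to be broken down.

Who would point it at the vacuole? Consider what your cross did. It disabled digestion in the vacuole, and with it one of the cell's sources of amino acids. TORC1 responds to amino acids, and your protein responds to nutrient signaling. You may have cancelled the order to destroy it. That explanation hasn't been demonstrated, and I can't tell you how often it applies, but even excellent rescue can come with no sign of vacuolar entry.

Three questions matter most for your arrow. First, where is the protein you got back? Take the parent, each single mutant and the double, mark their vacuoles with CMAC, and quantify vacuole and cytoplasm separately. If you merely stopped digestion, the leftovers should be in the vacuole.

Second, does the signaling mutant leave evidence when it still has Pep4? Vacuoles eat the fusion but spare the tag, so look for green lumens and free GFP around 27 kilodaltons. Work out free GFP over free plus full-length. You want that number up in the mutant and down again in the double. An endocytosed transporter carrying GFP shows you what a positive looks like.

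Third, did the protein come back in the same form? Split each extract, add phosphatase to half, and compare migration. Less phosphorylation in pep4Δ cells hints that you interfered before degradation ever began.

Now tidy up. Check cell-by-cell brightness in separate cultures, in case only some cells recovered. Make sure your MG132 protects a known proteasome target. Follow the double mutant after adding cycloheximide, and compare untreated cells, because that drug turns TORC1 up. If the protein still disappears, shut down both routes together.

With vacuolar buildup and Pep4-dependent tag release, draw your arrow. With cytoplasmic rescue, draw a question mark, and tell the group that the loss needs vacuolar proteases, possibly indirectly.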